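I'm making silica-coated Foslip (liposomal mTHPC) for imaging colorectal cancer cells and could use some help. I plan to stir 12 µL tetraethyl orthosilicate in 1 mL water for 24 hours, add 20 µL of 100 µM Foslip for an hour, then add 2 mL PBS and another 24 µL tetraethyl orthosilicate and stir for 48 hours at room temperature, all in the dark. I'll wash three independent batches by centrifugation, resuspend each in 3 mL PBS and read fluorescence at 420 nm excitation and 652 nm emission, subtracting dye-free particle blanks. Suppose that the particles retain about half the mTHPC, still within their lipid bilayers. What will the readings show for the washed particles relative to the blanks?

Let's imagine we get a misleadingly weak signal despite clean blanks. Dye-free particles can't reveal anything that happens to the dye, so we work backwards to its surroundings.

Could silica have moved the spectrum? We'd need a shift of roughly 15 to 20 nm to lose most of the emission at 652 nm. The mTHPC still sits in lipid, and silica is transparent at both wavelengths, so a few nanometres is the most we'd expect.

Could the dye be quenching itself? Foslip is densely loaded, and dilution doesn't separate molecules within a bilayer, so some quenching is likely. However, intact Foslip still fluoresces, and we'd need almost complete quenching to lose it against the blank. This affects how we estimate loading much more than whether we detect it.

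Now the amount: we add 2 nmol and retain about 1 nmol in 3 mL, giving roughly 0.3 µM. That is comfortably measurable and too dilute for serious reabsorption, while particle scatter is well separated from the red emission.

We should therefore see fluorescence clearly above the blanks in all three batches, with a peak near 652 nm. We shouldn't expect exactly half the starting intensity, and to quantify retention we'd extract the dye and read it against standards in the same solvent.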